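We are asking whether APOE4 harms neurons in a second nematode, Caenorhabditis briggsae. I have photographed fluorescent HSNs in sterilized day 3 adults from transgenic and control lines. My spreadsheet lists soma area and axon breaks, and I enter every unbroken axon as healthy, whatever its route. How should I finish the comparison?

Your healthy category includes unbroken axons with odd routes. In C. elegans, these accumulate in APOE4 adults and track egg-laying failure, whereas soma area can mislead. Learn the normal routes from your briggsae controls, then blindly rescore the proximal axon for extra right angles, atypical diagonals and anterior hooks. Compare the abnormal share between lines by chi-squared test. Record beading, blebbing and loss separately, verifying loss without fluorescence. Neither readout is established in your species, so validate both against internal hatching in fertile siblings, and image L4 larvae to check onset.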